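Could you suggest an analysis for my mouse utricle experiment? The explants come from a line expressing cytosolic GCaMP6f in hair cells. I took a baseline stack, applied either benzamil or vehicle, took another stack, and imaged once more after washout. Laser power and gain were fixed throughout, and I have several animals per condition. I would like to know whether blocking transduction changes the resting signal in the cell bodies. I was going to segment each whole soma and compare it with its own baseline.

Go ahead with whole-soma segmentation. The main reason to avoid it in hair cells arises with AM-ester dyes, which appear to accumulate in organelles under the cuticular plate. That pool stays bright during transduction block and dilutes the response, so those experiments need a region in the basal half. Your cells express a cytosolic protein sensor and have no loaded dye to trap. Cropping them would give up useful signal.

1. Register the three stacks in all three dimensions. Solution changes can shift the tissue, and a change in focus can resemble a change in calcium.

2. Check that somata are above background and below saturation at every time point. Resting GCaMP6f can be dim, which limits how large a decrease you can resolve.

3. Segment each complete cell body on the baseline stack and carry that mask forward. Leave bundles out, or measure them separately.

4. Exclude cells that are swollen, extruding or have splayed bundles, ideally without knowing the treatment. Do not remove a cell merely because it dims.

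5. Subtract a nearby background value from each mean intensity. Calculate (F during − F baseline)/F baseline for each cell, and do the same for washout. Using each cell's own baseline largely cancels differences in expression.

6. Average the cells within each animal, then compare benzamil with vehicle using animals as replicates. The vehicle group shows how much change comes from bleaching, time and handling.

7. Look for a return toward baseline after washout. Recovery supports a reversible drug effect, although incomplete recovery may simply mean that the drug clears slowly.

Report the fractional fluorescence change with its confidence interval, and state the bath calcium concentration, since it can affect the response. Without calibration, the percentage change in fluorescence should not be presented as a percentage change in calcium.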